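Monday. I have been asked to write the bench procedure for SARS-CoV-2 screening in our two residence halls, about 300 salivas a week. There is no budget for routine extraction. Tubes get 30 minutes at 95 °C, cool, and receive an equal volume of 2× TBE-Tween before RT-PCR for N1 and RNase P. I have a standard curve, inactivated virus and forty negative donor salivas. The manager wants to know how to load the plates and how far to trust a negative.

I will have every buffered tube stand upright for at least five minutes, then transfer 5 µL of upper liquid into 15 µL of master mix. My instinct is to vortex just before pipetting, but that lifts probably inhibitory debris and can push a clear positive past the cutoff. All mixing therefore ends when the buffer goes in. Nobody flicks a tube between wells, and a disturbed tube must settle again.

Laboratories disagree about the benefit, so I need to check it here, as should anyone borrowing these notes. I will set the cutoff from our curve and detection limit, then spike the forty salivas separately, before heating, at about a million copies per mL. Pooling would hide difficult donors. Each gets replicate wells, mixed and settled, and I will compare detection rates and delays from the expected Ct.

I still expect misses, and normal RNase P will not expose them. A separately spiked aliquot is a better check. If that fails, or infection is suspected despite a negative, I will request extraction or a swab.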